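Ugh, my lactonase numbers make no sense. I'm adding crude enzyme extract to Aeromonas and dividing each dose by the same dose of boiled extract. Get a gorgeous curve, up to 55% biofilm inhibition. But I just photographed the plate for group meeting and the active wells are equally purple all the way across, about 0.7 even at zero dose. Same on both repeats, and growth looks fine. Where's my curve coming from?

Your curve is almost certainly coming from the boiled extract. If the active wells stay at 0.7, then 55% inhibition means the boiled wells climb to about 1.55. Plot both raw series against dose. If the boiled series is flat too, look for a spreadsheet reference or blank subtraction error.

If it does climb, there are two main explanations:

- Boiling probably produced protein aggregates that stick to the plastic or biofilm and take up dye. Spin the boiled extract at about 15,000 g for 10 minutes, and clarify and filter both extracts alike.
- Boiled extract may stimulate real biofilm by supplying nutrients or coating the surface. In that case you need a different control, ideally unheated empty-vector extract or a catalytically inactive mutant if the enzyme is recombinant.

One plate should separate these. Run buffer, active extract, boiled extract and clarified boiled extract across your doses, with and without bacteria. Purple cell-free wells, or an increase that disappears after clarification, point to aggregates. An increase that needs bacteria and survives clarification suggests stimulation.

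For now, show the raw curves at group meeting and say there is no detectable inhibition relative to zero dose. The enzyme could still be active, and the matched unheated control will reveal whether stimulation by the extract is masking an effect. Check activity by incubating extract with C4-HSL and measuring what remains with a biosensor such as CV026. Buffer near pH 6.5 to 7 and include a no-enzyme control, because alkaline conditions open the lactone ring on their own. If it is active, add it at inoculation and try partially purified enzyme before concluding that your strain's biofilm doesn't respond.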